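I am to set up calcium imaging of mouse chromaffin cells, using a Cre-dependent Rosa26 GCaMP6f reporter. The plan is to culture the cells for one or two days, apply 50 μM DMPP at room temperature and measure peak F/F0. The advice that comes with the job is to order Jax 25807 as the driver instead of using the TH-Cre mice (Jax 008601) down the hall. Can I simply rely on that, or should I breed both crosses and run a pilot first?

I can rely on it, because this is exactly the preparation in which the difference is established. Jax 25807 is Sox10-Cre. With this reporter it labels essentially every chromaffin cell, and the DMPP responses are consistently large, around fifteen times baseline.

The TH-Cre line labels patchily, sometimes reaching only about a tenth of the cells. Some of its cells are barely fluorescent, and their peak F/F0 is seven- to eightfold smaller than that of bright cells, although the timing is nearly the same. Dividing by baseline therefore wouldn't make resting brightness irrelevant. I would have to check the indicator level in those cells before saying that they had a smaller calcium response. Weak expression is a plausible but unproven cause, and my choice of driver doesn't depend on settling it.

Sox10-Cre also labels glia, so I would need to confirm cell identity if I were working in slices. Glia aren't detected in short-term cultures like mine. I'll order Sox10-Cre, skip the two-driver pilot and analyze F/F0 in the ordinary way.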